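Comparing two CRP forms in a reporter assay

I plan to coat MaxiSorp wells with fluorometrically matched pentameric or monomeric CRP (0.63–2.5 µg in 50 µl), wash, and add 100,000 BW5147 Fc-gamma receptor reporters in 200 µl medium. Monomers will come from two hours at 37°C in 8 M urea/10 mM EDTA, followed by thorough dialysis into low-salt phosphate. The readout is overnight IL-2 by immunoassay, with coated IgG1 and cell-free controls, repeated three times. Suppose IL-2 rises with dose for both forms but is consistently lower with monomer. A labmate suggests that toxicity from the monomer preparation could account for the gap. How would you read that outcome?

I would read it as both forms activating the receptor, with coated monomeric CRP the weaker stimulus per amount applied. Toxicity is an unlikely explanation.

The plausible harmful ingredients are urea and EDTA, and thorough dialysis removes nearly all of both. The wells are then washed before cells arrive. Even if dialysis left roughly 10 mM urea and washing left 1 µl of coating solution, adding 200 µl of medium would bring it to about 50 µM, far below normal blood levels. Residual EDTA would be negligible beside the medium's calcium and magnesium. IL-2 also rises with monomer dose, which fits responsive cells receiving more stimulus and gives no hint of poisoning.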